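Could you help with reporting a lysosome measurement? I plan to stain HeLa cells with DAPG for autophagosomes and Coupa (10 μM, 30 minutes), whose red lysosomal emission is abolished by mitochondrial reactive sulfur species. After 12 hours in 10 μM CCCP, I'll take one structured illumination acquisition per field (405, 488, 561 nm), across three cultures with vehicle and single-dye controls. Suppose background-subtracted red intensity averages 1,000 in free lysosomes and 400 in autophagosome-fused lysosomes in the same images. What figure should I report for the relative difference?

The straightforward figure is a 60% lower red intensity in autophagosome-fused lysosomes than in free lysosomes, calculated as (1,000 − 400)/1,000. Equivalently, the fused-to-free ratio is 0.40.

Structured illumination takes several raw frames, so it is reasonable to wonder whether bleaching contributes to the dimming. However, both classes of lysosome are measured in the same images and receive the same illumination sequence. A shared fractional loss cancels in the ratio: if both had lost 20%, their unbleached values would have been 1,250 and 500, which still differ by 60%. You also acquire each field only once, so fused lysosomes are not being measured later, after more exposure, as they would be in a time series. To create this gap, the dye would have to bleach heavily and much faster in fused lysosomes within that single acquisition, and nothing here suggests that it does.

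Calculate the ratio within each cell or field, average it for each culture, and give the mean and spread across the three cultures, using n = 3. Show the vehicle results alongside it.

The 60% figure holds, with no bleaching correction needed. You could write, “After 12 hours in 10 μM CCCP, background-subtracted Coupa red fluorescence was 60% lower in autophagosome-fused lysosomes than in free lysosomes in the same images.”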